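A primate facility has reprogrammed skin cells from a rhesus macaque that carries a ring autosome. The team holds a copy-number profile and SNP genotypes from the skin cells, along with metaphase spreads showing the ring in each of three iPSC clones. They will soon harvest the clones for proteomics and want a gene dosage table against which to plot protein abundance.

Split each clone's harvest, and measure copy number and SNP alleles in DNA from the same cells that supply the protein. The need follows from how rings replicate. An exchange between circular sister chromatids can join them into one dicentric ring, which may break or be lost. Descendants inherit different segments, often in structures that still band as rings, so the skin profile and spreads cannot supply the table.

Bulk DNA averages over those descendants. If a fraction f lacks one copy of a segment, its mean copy number is C = f + 2(1 − f) = 2 − f. Against a diploid reference, an array reports L = log2(C/2). Hence C = 2 × 2^L and f = 2 − C. A loss in half the cells would give L of about −0.42.

Calibrate compression and noise on known regions. Enter integers only where they fit, otherwise retain continuous C, and mark gains. Two copies with chromosome-wide homozygosity indicate that a duplicated homologue replaced the ring.

The evidence comes from a few human donors, so macaque rates are uncertain. Comparing each clone with the skin profile will show whether its ring changed.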